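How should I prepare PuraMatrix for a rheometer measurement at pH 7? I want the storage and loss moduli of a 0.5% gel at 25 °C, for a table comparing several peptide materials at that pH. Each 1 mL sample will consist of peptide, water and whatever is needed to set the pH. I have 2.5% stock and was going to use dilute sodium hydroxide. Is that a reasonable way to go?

Yes, use the sodium hydroxide. Neutralization becomes a problem when PuraMatrix is meant to carry living cells: it increases death of rat fetal membrane stromal cells within ten minutes. For coating rat hearts, the peptide is therefore left acidic, which keeps the cells alive for an hour and holds them on the tissue. Your samples contain no cells to kill, and your table calls for pH 7. An acidic sample would give you moduli for the wrong condition.

1. Sonicate the stock while it is still acidic so that it pipettes more easily, and spin it briefly to remove bubbles.
2. Calculate the stock volume as final volume × target concentration ÷ stock concentration. For 1,000 µL at 0.5%, take 200 µL of your 2.5% stock.
3. Dilute a spare portion with some of the water, leaving room for the base. Add dilute NaOH in small increments, mixing and letting the reading settle each time, until it reaches pH 7. Record the volume needed.
4. Prepare each measurement sample with that amount of base and enough water to total 1,000 µL. Mix every sample in the same way, and confirm the pH on a portion you will not load.
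5. Load promptly, set the gap, trim the edge and fit a solvent trap to limit drying.
6. Hold the sample at 25 °C and follow the moduli at small strain until they level off. Use the same resting time for the replicates.
7. Find the linear range with a strain sweep on a separate sample, then run your frequency sweeps within that range.

NaOH produces compact aggregates in this material, so keep the mixing consistent and describe it alongside the final pH and resting time. Go ahead with the neutralized samples and enter their moduli as your pH 7 values.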